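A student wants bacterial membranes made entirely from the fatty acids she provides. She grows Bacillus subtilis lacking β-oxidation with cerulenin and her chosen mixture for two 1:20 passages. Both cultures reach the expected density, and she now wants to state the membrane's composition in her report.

1. What would most people try first?

They would calculate 20^(-2), or 0.25% native chains. This best case assumes synthesis stopped immediately and completely. Her actual residue is unknown.

2. How many passages should she anticipate?

Clearance and adaptation may take five to eight, although evidence is sparse and conditions matter.

3. How should she decide when to harvest?

She should measure fatty acid methyl esters by GC/MS every passage until native chains meet her tolerance. A parallel culture with cerulenin but no fatty acids checks the inhibitor and should not grow.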